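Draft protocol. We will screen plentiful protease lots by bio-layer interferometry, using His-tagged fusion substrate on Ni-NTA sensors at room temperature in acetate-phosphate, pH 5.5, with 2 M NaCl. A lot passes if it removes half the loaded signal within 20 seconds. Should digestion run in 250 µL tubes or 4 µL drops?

Comments. Vessel size determines whether released material lingers, and whatever lingers can change a result. Breast cancer cells in unchanged medium respond weakly to estradiol, probably because their secretions accumulate.

Here, acid loosens the tag. Drops essentially stop net loss, probably through rebinding, whereas tubes allow leaching that mimics cleavage. But leaching of about 2.5% per minute removes under 1% in 20 seconds, and passing requires 50%. It cannot make a dead lot pass, so tubes will do.

1. Record a baseline and load substrate to saturation.
2. Wash for 60 seconds in a tube.
3. Move to a tube containing 250 µL of protease.
4. Score pass or fail at 20 seconds.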